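Does a higher score always mean more of the thing scored? In two-choice learning tasks, picking the less valuable option is counted as exploring. Once rewards reverse, someone who merely sticks with a former favourite earns the same points, even late in the session. Any measure with two contributors can credit one for the other's work.

**Worked case**

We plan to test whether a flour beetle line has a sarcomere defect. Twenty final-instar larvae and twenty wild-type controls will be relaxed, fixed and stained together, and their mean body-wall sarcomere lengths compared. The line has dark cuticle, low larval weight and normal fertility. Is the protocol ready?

Here too the groups differ in a possible second contributor. Size may affect sarcomere length as habit affects the exploration score, and choosing one instar need not remove it. In Drosophila, smaller third instars can have shorter sarcomeres, so these beetles might be wrongly labelled defective. The fly evidence is mixed across laboratories, and its extension to beetles needs testing.

Add a pilot that plots sarcomere length against fibre length in one identified muscle, within each line. If there is a slope, compare larvae within a predetermined fibre-length window. Establish this afresh, since 400–500 µm is a fly value. Note shape and movement as well, given that the fly's Tubby marker shortens sarcomeres and reduced contraction can lengthen them.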